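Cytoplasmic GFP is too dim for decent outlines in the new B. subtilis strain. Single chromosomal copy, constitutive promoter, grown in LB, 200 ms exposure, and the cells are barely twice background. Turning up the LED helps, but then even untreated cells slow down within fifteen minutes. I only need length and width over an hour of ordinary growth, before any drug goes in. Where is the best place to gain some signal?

The easiest gain is in the background, because LB fluoresces strongly under GFP illumination. But if you only need length and width, I'd take outlines from phase contrast and leave the blue light off. A 100x phase objective, green or red light and 20 to 50 ms exposures should be plenty. Omnipose or MicrobeJ will segment the cells, although septa within B. subtilis chains can be hard to see.

If you need fluorescence, switch to a defined medium such as S7-50 with glucose and any supplements your strain requires. Compare a cell-free field in each medium with an LED-off frame first. If LB is much brighter, the swap will help, whereas similar readings point to camera offset, stray light or the optics. Subtract that offset before judging contrast, since you may be doing better than twice background. Growth will be slower and the cells smaller, so use the same medium for the drug experiments. If you must keep LB, a thinner pad or shallower channel helps, as does filter sterilising instead of autoclaving.

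Next, return the LED to a level the cells tolerate and image only every two to three minutes, which is enough for ordinary growth. Try 400 to 500 ms at lower power, use your highest NA objective, and make sure the LED is off between exposures. Binning 2 by 2 helps too, provided the pixels stay around 100 nm or smaller at the sample, as coarser sampling compromises width.

Should that still fall short, a membrane stain such as FM 4-64 at about 1 µg/ml shows both edges and septa, though it needs its own growth check. I'd only rebuild the strain with a stronger promoter or brighter GFP after that.

Whichever you choose, compare elongation over the hour with a neighbouring field imaged only at the start and end. Stick to one outlining method throughout, because phase and fluorescence give systematically different widths.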